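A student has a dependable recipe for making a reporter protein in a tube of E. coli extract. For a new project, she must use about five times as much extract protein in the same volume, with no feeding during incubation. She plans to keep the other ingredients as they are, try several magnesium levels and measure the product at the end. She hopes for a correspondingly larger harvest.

**1. What is likely to happen, and why?**

She may well get much less protein than before. The optimal concentration of nucleoside triphosphates (NTPs) increases with extract concentration, and her recipe leaves them too low. Magnesium alone seldom compensates at such densities. The underlying cause is uncertain, although nucleotide consumption and ATP's role in keeping proteins soluble may contribute.

**2. What should she do instead?**

She should dose NTPs separately, starting from 1 mM each of ATP and GTP and 0.67 mM each of CTP and UTP. She should try one, two and three times those amounts at both extract concentrations, moving toward six times if yield keeps improving. Magnesium is retuned last. Doubling or tripling often restores much of the original yield, though a fivefold harvest is unrealistic.

**3. Could she save material by optimizing in dilute extract?**

No. High NTP levels inhibit dilute reactions, so she would reject the very dose she needs. Because the effect has been examined in few systems, she should confirm on separate days that her concentrated reaction prefers the higher dose.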